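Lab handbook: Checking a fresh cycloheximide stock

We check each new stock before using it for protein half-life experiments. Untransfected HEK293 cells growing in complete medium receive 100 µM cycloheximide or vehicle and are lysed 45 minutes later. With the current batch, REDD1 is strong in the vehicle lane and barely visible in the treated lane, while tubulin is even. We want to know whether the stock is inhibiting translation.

1. Check the timing. After days of tRNA synthetase depletion, REDD1 can look normal despite severely reduced synthesis, possibly because its production and degradation adapt. These cells were treated for only 45 minutes, so that concern does not apply.
2. Read the blot as usual. REDD1 is degraded quickly, so its disappearance is the expected result of an acute translation block. Long-lived tubulin should stay level, as it does.
3. Record the stock as active and begin the half-life experiments. This check needs no metabolic labeling.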